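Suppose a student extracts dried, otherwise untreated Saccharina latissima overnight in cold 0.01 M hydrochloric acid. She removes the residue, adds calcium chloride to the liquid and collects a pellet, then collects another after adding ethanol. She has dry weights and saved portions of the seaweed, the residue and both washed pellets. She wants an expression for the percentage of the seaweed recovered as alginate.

Begin with what reaches the balance. The calcium pellet has mass P = A + N, where A is alginate and N is everything else, including fucoidan and salts. For seaweed mass S, the desired yield is 100A/S. The obvious expression, 100P/S, approximates it only when N is small.

Here N can dominate. Weak acid dissolves fucoidan but little alginate, and calcium does not bring down alginate alone, so fucose may even outweigh mannuronic acid in the pellet. Writing f = A/P, weighing overstates yield by 1/f. A pellet that is one-fifth alginate gives a fivefold error, and one that is one-tenth alginate gives a tenfold error. Such errors appear possible, but the evidence is limited, so f must be measured for each pellet.

Alginate consists of mannuronic and guluronic acid units, so f follows from quantifying them. Hydrolyse a weighed portion for one hour in 72% sulfuric acid at 30 °C, followed by one hour in 4% acid at 121 °C. Anion-exchange chromatography gives their mass fractions, M and G. Fucose, glucose and a separate ash measurement help identify N.

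Hydrolysis loses some of each acid, so divide by the recoveries, rM and rG, of a known alginate treated alongside. It also adds water to each unit, which the factor 0.907 removes. Therefore:

f = 0.907 × (M/rM + G/rG)

Yield (%) = 100 × P × f ÷ S

Nothing guarantees that calcium captured all the dissolved alginate. Apply the same equations to the ethanol pellet, and name both pellets by the sugars found.

Finally, conservation of mass supplies a check. If a sugar makes up fraction s of the seaweed and fraction t of a residue of mass R, the amount released is S × s − R × t. The two pellets together should contain no more than that.

Without f, the student can report only "CaCl₂-precipitated solids, alginate content undetermined".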